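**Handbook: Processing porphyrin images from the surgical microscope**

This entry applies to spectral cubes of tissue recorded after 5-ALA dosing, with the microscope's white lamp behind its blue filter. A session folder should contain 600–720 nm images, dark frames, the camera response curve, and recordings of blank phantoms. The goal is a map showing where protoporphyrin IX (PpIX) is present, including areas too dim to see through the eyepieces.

The camera collects PpIX emission on top of autofluorescence, which declines with wavelength, and reflected filter leakage, which increases. Either can dominate a given pixel.

1. Apply dark and response corrections. These address detector effects but leave the leaked light in place.
2. Fit nonnegative PpIX and photoproduct spectra alongside b₀ + b₁(λ − 660)/60. **Place no sign restriction on b₁**, and leave b₀ free. Otherwise, leakage contaminates the amplitudes and residuals, probably suppressing faint PpIX.
3. Review residuals in blanks, normal tissue and specular highlights. Experience with the line is limited, so persistent structure justifies adding curvature or a measured leakage spectrum.
4. Compute the 99.99% confidence half-width h of the PpIX amplitude a from s²(AᵀA)⁻¹, where s² is residual variance and A is the design matrix. This gives every pixel its own detection criterion, which matters because blood sharply reduces sensitivity.
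5. Display opacity as max(0, 1 − h/a), using zero for a = 0, so doubtful signals fade. The map does not establish a diagnosis.
6. Recheck blanks after changing the illuminator. A falling background may suffice with lasers or well-filtered LEDs.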